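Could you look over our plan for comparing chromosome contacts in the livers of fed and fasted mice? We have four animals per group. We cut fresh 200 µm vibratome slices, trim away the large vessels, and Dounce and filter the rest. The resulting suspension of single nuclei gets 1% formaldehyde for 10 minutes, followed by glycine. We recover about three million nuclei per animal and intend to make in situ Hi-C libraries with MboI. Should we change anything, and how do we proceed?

Keep your slices as they are and use the standard protocol. Thickness matters when MboI has to work inside an intact fixed section, as when cells must stay in place for microdissection. Those sections should be about 10 µm thick, because thicker ones digest poorly. You release the nuclei first, so each is directly exposed to the enzyme whatever the thickness of the original slice.

Process fed and fasted samples together in each batch.

1. Incubate the nuclei on ice for 15 minutes in 10 mM Tris at pH 8, 10 mM NaCl and 0.2% Igepal with protease inhibitors. Pellet, wash and save an undigested aliquot.
2. Resuspend in 50 µl of 0.5% SDS and heat at 62°C for 10 minutes to open the chromatin.
3. Add 145 µl of water and 25 µl of 10% Triton X-100. Hold at 37°C for 15 minutes to sequester the SDS.
4. Add 25 µl of 10× restriction buffer and 100 units of MboI. Digest overnight at 37°C, inactivate at 62°C for 20 minutes, and save a second aliquot.
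5. Fill in the ends with Klenow, biotin-dATP and the other three nucleotides for an hour at 37°C.
6. Ligate with T4 DNA ligase in its buffer for 4 hours at room temperature, and save a third aliquot.
7. Treat the samples and aliquots with proteinase K, reverse the crosslinks and purify the DNA.
8. Run the aliquots on a gel. Digestion should give a shorter smear, and ligation should return the DNA to high molecular weight.
9. Shear to 300–500 bp, capture on streptavidin beads, repair and A-tail the ends, and add adapters. Amplify sparingly and sequence paired ends.

After mapping and deduplication, check the valid-pair and intrachromosomal fractions for each library. Then compare the diets at matched depth, treating each mouse as a replicate.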